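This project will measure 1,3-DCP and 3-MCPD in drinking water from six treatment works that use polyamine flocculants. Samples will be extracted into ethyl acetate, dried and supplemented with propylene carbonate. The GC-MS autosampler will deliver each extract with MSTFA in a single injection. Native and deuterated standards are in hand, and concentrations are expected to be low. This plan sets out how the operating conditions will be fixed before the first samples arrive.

Inlet temperature will be settled first. We will not default to 200–250 °C, because MSTFA, which boils around 130 °C, probably escapes such a liner before silylation is complete. We expect an optimum near 100 °C, below which reaction and transfer deteriorate. Because findings differ among laboratories, we will test this locally.

Standards will be injected in quadruplicate at 60, 80, 100, 125, 175 and 250 °C, with 60 seconds splitless. The endpoint will be peak area per amount injected, relative to a standard heated 1:1 with MSTFA in an unpierced vial at 70 °C for 60 minutes. Isotope ratios will not be used here, since they cancel shared losses. The limiting compound's yield and precision will govern selection.

Yields somewhat below half are anticipated. We will therefore also evaluate a 2 °C/s inlet ramp from 60 to 250 °C with 120 seconds splitless, which may deliver half or better.

Deuterated analogues will be added before extraction, and calibrants will be injected identically. Acceptance requires satisfactory reporting-limit spikes and clean blanks after high standards.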